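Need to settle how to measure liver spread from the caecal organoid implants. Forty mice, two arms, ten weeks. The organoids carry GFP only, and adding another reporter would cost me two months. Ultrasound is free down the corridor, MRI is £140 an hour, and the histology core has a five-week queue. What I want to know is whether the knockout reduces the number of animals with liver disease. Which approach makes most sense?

Make the primary endpoint liver metastasis, present or absent at necropsy, scored by ex vivo GFP fluorescence and confirmed by histology. Your question needs one reliable verdict per mouse, so I'd skip the new reporter. GFP is of little use through the abdominal wall, but works well on fresh liver.

At ten weeks, flush the liver with PBS, weigh it, separate the lobes, and photograph both faces under a fluorescence stereomicroscope. Then cut 1 to 2 mm slices and inspect those for buried deposits. Liver autofluoresces, so set exposure against a normal liver and distrust spots that glow equally in red. Check each caecal primary too, to confirm it has kept its GFP.

Fix all slices in formalin for 24 hours and transfer to 70% ethanol. Submit one lesion per positive mouse for confirmation, and three to five H&E levels about 200 µm apart from every apparently negative liver, since missed disease there changes your answer. CDX2 or GFP staining can settle doubtful foci. Define a positive beforehand and score blind. Ask the core for a slot now, though you'll have provisional results on harvest day anyway.

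Use the free ultrasound fortnightly from week four to follow primaries and larger liver lesions, accepting that it will miss many below 1 to 2 mm. MRI is worthwhile only if onset or growth rate becomes important, as one round at 20 to 30 minutes per mouse costs about £1,900 to £2,800. Without a fluorescence stereomicroscope, gross inspection of slices plus the same histology will do.

Compare incidence with Fisher's exact test, but be aware that 20 per arm reliably detects only a large drop, roughly 70% to 25%. Record lesion number and area as secondary outcomes, and decide now how you'll handle failed implants and early culls. Weigh the primaries as well, because a knockout that simply slows growth can look like one that blocks spread.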